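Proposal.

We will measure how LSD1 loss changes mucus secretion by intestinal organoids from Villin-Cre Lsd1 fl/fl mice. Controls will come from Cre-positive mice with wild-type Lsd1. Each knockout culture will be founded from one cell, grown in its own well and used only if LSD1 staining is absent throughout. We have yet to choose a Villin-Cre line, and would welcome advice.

Review. Cre toxicity is the obvious objection, but the controls carry Cre too. More interesting is the pooled readout, since cells missed by a tool can weaken a contrast. Heart fibroblasts sorted soon after injury suffer this, because an activation reporter, probably lagging, leaves many activated cells among the negatives.

In whole mice, the constitutive Robine line can leave LSD1-positive patches that probably mask the poor growth and diarrhea seen with JAX 021504. Reports conflict, so animal studies should check deletion crypt by crypt.

Such masking needs normal cells alongside mutant ones. Your verified clones contain none, and a deleted gene cannot return. Use whichever line is already in the colony, and derive the cultures as proposed.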